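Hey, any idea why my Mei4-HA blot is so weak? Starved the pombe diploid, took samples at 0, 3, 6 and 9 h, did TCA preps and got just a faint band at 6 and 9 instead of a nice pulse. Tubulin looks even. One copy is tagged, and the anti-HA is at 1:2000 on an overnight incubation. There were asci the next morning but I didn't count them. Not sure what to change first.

My bet is that few cells were in meiosis at once. Starved diploids enter asynchronously and Mei4 is short-lived, so you get a weak, spread-out signal, and three-hour gaps could miss the peak.

Check the culture before changing the blot. Repeat with a fresh, iodine-positive diploid isolate in mid-log, wash out the nitrogen thoroughly, and sample hourly from 3 to 10 hours. Count nuclei by DAPI and asci the next day, hoping for 70% or more. Mei4 should peak around or just before meiosis I. If a standard h+/h- diploid keeps sporulating poorly or mating, some cells may express only one mating type, so remake it from nonswitching H1Δ17 parents, selecting for a different antibiotic marker linked to each mat1 allele.

If meiosis looks good, load twice as much, try anti-HA at 1:1000 with a sensitive substrate, and include a known HA-positive extract and an untagged control. Tagging both alleles should also help. For a really sharp pulse, switch to pat1-114 synchronisation.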